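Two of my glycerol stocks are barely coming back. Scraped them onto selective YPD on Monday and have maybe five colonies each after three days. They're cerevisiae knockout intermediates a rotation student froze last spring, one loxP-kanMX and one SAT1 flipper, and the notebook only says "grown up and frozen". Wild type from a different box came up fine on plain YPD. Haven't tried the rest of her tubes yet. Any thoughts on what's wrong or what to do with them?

My best bet is that the stocks have few viable cells, since two strains with different markers are failing together. Too little glycerol, poor mixing, a thin culture or a box that thawed could all do it. However, your wild type came from another box and went onto plain YPD, so it doesn't separate bad stocks from a selection problem.

The next possibility is the plating, either because freshly thawed cells recover poorly straight onto drug or because the plates are too strong. Use 200 µg/mL G418 and, for the flipper, 10 or 75 µg/mL nourseothricin, choosing a level that stops the parent. The 100 µg/mL usual for natMX may not suit it. The third is that most cells have lost the marker. The SAT1 flipper can excise through leaky FLP expression during unselected growth, whereas loxP-kanMX should be stable unless Cre was introduced. She may also have frozen both after inducing excision.

First, rescue the colonies you have. Restreak several from each plate on selection and check both deletion junctions and absence of the ORF by PCR, since rare survivors can be contaminants. Patch them on YP glycerol too, to avoid keeping a petite. One correct, healthy clone is all you need.

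Then, keeping the tubes on dry ice, suspend a generous scrape of each in YPD and spread equal amounts on plain and selective plates, with a known resistant strain as a control. Poor growth on both means low viability. If only plain YPD gives good growth, patch about 20 of those colonies onto drug. Growth there points to recovery stress, while failure means marker loss, provided the control grows. Test sensitive colonies by PCR before discarding them, as they may be the marker-free knockouts you eventually wanted.

Refreeze verified clones in duplicate from fresh selective growth, well mixed with glycerol to 15%. For the flipper strain, scrape a patch from selective agar, because cerevisiae carrying the standard MAL2 version can grow poorly in nourseothricin broth. If she grew it that way, that stock may have been thin from the start. If none checks out, recover a larger scrape overnight in plain YPD and then select on plates. I'd also streak her other tubes this week, in case the whole box is declining.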